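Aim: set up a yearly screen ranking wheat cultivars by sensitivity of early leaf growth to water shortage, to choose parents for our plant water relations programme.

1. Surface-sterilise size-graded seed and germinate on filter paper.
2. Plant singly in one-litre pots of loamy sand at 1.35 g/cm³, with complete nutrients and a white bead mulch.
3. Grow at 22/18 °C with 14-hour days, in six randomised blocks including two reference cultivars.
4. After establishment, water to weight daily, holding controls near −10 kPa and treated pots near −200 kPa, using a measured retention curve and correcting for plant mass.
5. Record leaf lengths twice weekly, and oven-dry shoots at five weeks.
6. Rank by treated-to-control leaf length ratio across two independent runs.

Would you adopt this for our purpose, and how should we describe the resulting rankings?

What I want to know is whether a cultivar could rank well in both runs and still be the wrong parent for a water relations programme. Seed reserves and inherent vigour are largely handled by grading and the ratio. Mulch limits evaporation, plant mass is corrected for, and loamy sand at −10 kPa should be well aerated, with total porosity of roughly 49 percent. Complete nutrients make deficiency less likely, although drying slows their delivery.

Daily watering will not hold the whole pot at −200 kPa. The retention curve is flat there, so small water losses shift potential considerably, and added water wets the top first. That makes the target nominal, but the plants still experience a real, repeatable shortage.

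The harder problem is that drying also strengthens soil. Suction pulls particles together, and roots meeting greater resistance can slow leaf elongation through signalling even when the shoot has adequate water. Cultivars can differ in that response. Pot weights, references and repeat runs would all look satisfactory while the ranking partly reflected sensitivity to mechanical impedance. Does this soil escape the problem? It is coarse and fairly loose, which helps, but it contains fines, and a twentyfold rise in suction could still strengthen it appreciably. I can't dismiss that from bulk density alone, and it matters because you could select for root responses to hard soil while believing you had selected for hydraulic or osmotic traits.

I'd adopt the screen with two precautions. First, measure penetrometer resistance in spare pots at both moisture levels before choosing parents, treating a rise to roughly 1 MPa or more as a warning that impedance may contribute substantially. Second, describe the rankings as sensitivity of early leaf growth to drying of this soil, including both reduced water availability and increased strength. I'm fairly confident in that description, but unsure how much strength contributes, so attributing the rankings to water shortage alone risks misleading the programme.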